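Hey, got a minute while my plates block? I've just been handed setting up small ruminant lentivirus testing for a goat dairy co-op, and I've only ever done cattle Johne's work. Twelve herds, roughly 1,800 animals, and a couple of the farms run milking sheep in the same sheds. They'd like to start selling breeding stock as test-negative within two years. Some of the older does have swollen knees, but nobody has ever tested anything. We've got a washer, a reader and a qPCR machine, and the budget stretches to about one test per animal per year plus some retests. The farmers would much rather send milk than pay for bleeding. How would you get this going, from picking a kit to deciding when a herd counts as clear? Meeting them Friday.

I'd use an antibody ELISA, with milk to find infected herds and blood to qualify clean ones. Those knees suggest caprine arthritis encephalitis, so warn them on Friday that two years is realistic mainly for herds starting with little infection.

- Choose a kit covering genotypes A and B and validated for goats, sheep and milk. Check it on 50 to 100 paired milk and serum samples, including the swollen-kneed does.
- Start with bulk tanks to rank herds, remembering that a negative tank can miss a few infected animals. Then test individual milks in promising herds, and bleed bucks and dry stock.
- Include the sheep, because the virus crosses both ways.
- Confirm unexpected positives on serum with a different ELISA. Save qPCR for disputes, since it misses some infections.
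- Below roughly 10% prevalence, cull or separate positives and retest every six months. Above that, build a separate clean herd by removing kids at birth and feeding heat-treated colostrum (56 °C for an hour), then milk replacer.

I'd call a herd clear after three consecutive negative blood tests of everything over a year old, six to twelve months apart, with additions only from equally clean herds. Check your national scheme first, as its rules decide what they can advertise and may require an approved lab.

Don't retest confirmed positives. They're infected for life, and the savings help fund the extra rounds.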